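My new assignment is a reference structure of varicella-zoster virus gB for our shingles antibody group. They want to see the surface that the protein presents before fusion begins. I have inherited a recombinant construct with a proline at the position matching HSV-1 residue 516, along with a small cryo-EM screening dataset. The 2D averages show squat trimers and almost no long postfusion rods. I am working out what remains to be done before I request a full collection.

Averages like these arise from whichever conformations the construct allows, and similar shapes get pooled. Losing the rods therefore does not tell me that the trimers are closed. In HSV-1 gB, the central helices run straight when closed, kink on priming, and are straight again after fusion. A proline there strands the protein in the open, primed state. Mine may be stranded too.

My first job is thus to make full-length wild type in human cells and extract it in DDM/CHS at pH 8. I will preserve the membrane-proximal region and the N-terminal tethering helix, which restrain the trimer naturally. HSV-1 gB handled this way is roughly 80% closed. The tether appears conserved in human alphaherpesviruses, but I cannot assume that the proportion carries over.

To find out, I will subclassify both constructs in 3D, counting sealed apexes with straight helices against cracked apexes with kinked tips. If wild type proves too mixed, I will use its closed map to place a disulfide between domain II and the central helix, corresponding to HSV-1 S392C/A527C. That version will contain no added proline, and I will check its structure against wild type.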